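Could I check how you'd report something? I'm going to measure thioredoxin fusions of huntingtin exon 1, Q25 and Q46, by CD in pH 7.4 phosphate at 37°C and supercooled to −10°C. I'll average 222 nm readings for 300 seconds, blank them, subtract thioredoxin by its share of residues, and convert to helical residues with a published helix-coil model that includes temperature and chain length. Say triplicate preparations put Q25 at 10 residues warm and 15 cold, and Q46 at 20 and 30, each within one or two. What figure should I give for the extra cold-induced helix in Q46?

The thing I notice is that everything rests on 222 nm, with the model treating each residue as helix or coil. Could some other change be passing for helix? The obvious candidate is polyproline II, which cooling favours in disordered and proline-rich chains. But that makes the 222 nm signal less negative, the opposite of helix formation, and the model's temperature-dependent coil baseline allows for much of it. Both constructs also carry the same proline-rich region and the same thioredoxin, so their contributions largely cancel when you compare gains in residue numbers.

To fake the difference, you'd need something specific to Q46 that adds negative ellipticity on cooling. Beta aggregation could in principle, but the thioredoxin keeps exon 1 soluble, the readings take minutes, and nucleated aggregation would be unlikely to agree so closely across three preparations. Helix extending from the N-terminal segment into the glutamines is the natural reading, so I'm comfortable with the conversion.

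That leaves the arithmetic. Q25 gains 15 − 10 = 5 residues and Q46 gains 30 − 20 = 10, so the extra is 5. Four independent uncertainties of one or two residues combine to roughly two to four, though you should calculate the actual error from each preparation's paired warm and cold readings.

I'd write: "On cooling from 37°C to −10°C, Q46 gained about five more helical residues than Q25 (ten versus five), estimated from ellipticity at 222 nm."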